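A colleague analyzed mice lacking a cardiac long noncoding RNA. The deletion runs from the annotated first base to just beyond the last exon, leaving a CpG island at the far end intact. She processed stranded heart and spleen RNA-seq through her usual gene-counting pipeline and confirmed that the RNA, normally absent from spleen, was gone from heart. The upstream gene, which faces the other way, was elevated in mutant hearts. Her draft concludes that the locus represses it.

The surviving CpG island deserves attention, because it may be the promoter of an unlisted antisense RNA. If that RNA normally terminates inside the locus, the deletion has taken away its stopping point and brought it closer to the upstream gene. It would arrive on that gene's own strand, and the pipeline would count it as increased expression.

The essential revision is a figure of uniquely mapped heart reads, separated by strand and genotype, spanning both neighbors at a scale that exposes low intergenic coverage. She should use the wild type to define actual transcript boundaries on both strands. The noncoding RNA may itself begin ahead of its annotation, so its promoter could also have survived. Every transcript left with a start but no end should be tracked in the mutant until it reaches background or enters a gene.

Numbers should accompany the figure. The appropriate windows exist in both alleles and run from the surviving promoter to the near breakpoint and from the far breakpoint to the neighbor. She should test their stranded counts for a genotype difference, then express them per kilobase per million mapped reads to see whether the extension could account for the increase.

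Continuity needs its own evidence. A de novo assembly of mutant reads may link the junction to the neighbor, and strand-specific RT-PCR or long reads would confirm the link. Even then, extra protein cannot be assumed.

Spleen provides a further check, since readthrough requires an active promoter. A shift without that activity would point toward DNA effects, dissection, staging or linked background.

Should readthrough emerge, the draft must describe an effect of this allele, with normal function unknown and terminator restoration as the causal test. Should ample coverage reveal none, RNA, transcription and DNA mechanisms still need distinguishing. Too few loci have been examined to predict which outcome she will get.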